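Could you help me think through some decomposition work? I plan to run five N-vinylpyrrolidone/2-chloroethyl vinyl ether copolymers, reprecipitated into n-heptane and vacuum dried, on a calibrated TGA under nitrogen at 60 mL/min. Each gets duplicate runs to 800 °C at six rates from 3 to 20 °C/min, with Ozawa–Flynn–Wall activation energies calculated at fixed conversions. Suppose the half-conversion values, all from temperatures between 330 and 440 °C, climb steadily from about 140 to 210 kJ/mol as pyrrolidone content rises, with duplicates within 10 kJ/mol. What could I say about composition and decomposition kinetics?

You could say that the apparent activation energy at half conversion rises with pyrrolidone content, so mass loss at that stage becomes more temperature-sensitive. The 70 kJ/mol climb is far beyond your duplicate scatter.

Ozawa–Flynn–Wall does approximate the temperature integral, which could distort the values if E/RT fell much outside roughly 20 to 60. Your energies and temperatures put it between about 24 and 42, where the error is only a percent or two. A few kJ/mol cannot produce this trend.

Report the values as effective energies for the overall decomposition, and use your other conversions to show how far the composition dependence extends through the process.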